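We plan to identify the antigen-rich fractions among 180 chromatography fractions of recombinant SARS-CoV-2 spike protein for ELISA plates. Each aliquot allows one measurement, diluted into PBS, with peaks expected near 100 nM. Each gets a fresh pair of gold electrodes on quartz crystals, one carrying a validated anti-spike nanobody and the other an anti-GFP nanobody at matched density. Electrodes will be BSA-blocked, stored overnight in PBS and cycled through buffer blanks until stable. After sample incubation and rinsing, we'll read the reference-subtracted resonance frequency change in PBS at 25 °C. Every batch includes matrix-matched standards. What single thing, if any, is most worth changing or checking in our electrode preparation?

We get one measurement per aliquot, so let's ask whether anything about these surfaces could make a rich fraction look poor, or the reverse. The simple conversion from frequency to mass holds for thin, rigid films, whereas spike is large, soft and hydrated. That would complicate an absolute mass measurement, but we only need to locate rich fractions, and our standards carry coupled water just as our samples do.

Crystals in liquid also respond to viscosity, density and temperature, and chromatography fractions can differ in salt or eluent. We dilute, rinse and read in PBS at 25 °C, however, so those bulk differences are gone by the readout. Matrix-matched standards cover remaining effects on binding. Host proteins might stick, but the BSA block limits that, and an irrelevant nanobody at matched density gives us an appropriate surface for subtracting the rest. Nothing described suggests a GFP tag that would make the reference bind our antigen.

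Next we have overnight storage. Loosely held BSA could wash off and cancel part of a binding signal, but cycling blanks until stable deals with that before any sample is spent. Nanobodies generally tolerate a night in PBS, and a batch that had lost activity would reveal itself in the standards. Fresh pairs remove carryover and regeneration damage.

Finally, do we have a usable range? For trimeric spike, 100 nM is roughly 50 micrograms per milliliter, ample for a validated capture reagent even after moderate dilution, and a partial layer of so large a protein should be readily detectable. The strongest fractions could approach saturation, but they would still register as rich, and the standards would show where the response flattens.

None of these leaves an appreciable risk of choosing the wrong fractions, so we can go ahead with the electrode preparation as planned.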